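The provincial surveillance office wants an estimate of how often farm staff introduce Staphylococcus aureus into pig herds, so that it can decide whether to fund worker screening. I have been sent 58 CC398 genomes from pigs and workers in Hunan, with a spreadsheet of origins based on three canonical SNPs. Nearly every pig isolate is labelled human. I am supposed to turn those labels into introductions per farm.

Before counting anything, I need to know what those labels mean. The SNPs only exclude the classic livestock clade of Europe and North America. China has a separate, decades-old animal lineage, including pig MRSA, that also types as human. I could end up counting ordinary pig-to-pig spread as introductions by staff.

I'll build a recombination-masked core-genome tree with international references and Chinese animal, worker and patient genomes. The regional animal genomes matter most, including susceptible ones, because they make that lineage recognisable. Then I'll map host, SCCmec, resistance genes and scn, chp and sak.

Isolates in a supported Chinese animal clade without a complete immune evasion cluster get relabelled as regional livestock. I'll look to tet(L), with erm(B) and aac(6')-aph(2''), for support, since tet(M) is the classic clade's marker.

Only pig isolates nested among human-associated genomes remain candidates for introduction of a human lineage. Unclear placements stay unresolved. Few Chinese farm CC398 MRSA have been sampled, so I can't borrow a correction factor. The estimate must wait for our own tree.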